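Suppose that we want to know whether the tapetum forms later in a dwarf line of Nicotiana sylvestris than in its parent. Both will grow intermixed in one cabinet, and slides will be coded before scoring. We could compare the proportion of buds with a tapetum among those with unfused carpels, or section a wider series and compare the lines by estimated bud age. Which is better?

Observer bias is dealt with by coding the slides. The weakness lies in treating specimens as equally advanced because they share a trait. The longer a trait persists, the less that match means.

Should the dwarf's carpels close more slowly, its unfused class would include older anthers, and a real tapetal delay could be hidden.

In cultivated tobacco under short days, carpels stay unfused for about two days after the inner tapetum appears, too long to mark an anther stage. Its relative may do likewise, so choose the wider series, which also tests this. Score fusion, inner tapetum and outer tapetum separately in each bud. On spare plants of each line, measure corollas daily, confirm that successive flowers grow at similar exponential rates, and find the intervals at which they reach a reference length. Average these by position, and subtract them successively from a measured older flower's age to date the younger buds. Then compare when the inner tapetum appears in each line, counting from carpel initiation.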